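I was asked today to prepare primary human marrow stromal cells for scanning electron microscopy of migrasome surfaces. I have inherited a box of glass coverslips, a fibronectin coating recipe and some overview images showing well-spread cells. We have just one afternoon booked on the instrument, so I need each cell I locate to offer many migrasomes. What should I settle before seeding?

The vesicles I will photograph arise on fibres left by withdrawing membrane, and these cells leave such fibres even when they stay put and merely retract an edge. Picking fibronectin to encourage crawling ignores that source. I will use poly-L-lysine at 5 µg/cm², which should give more per cell, probably by gripping fibres better. I will fix at 24 hours and search every side of each cell. Since the supporting evidence is slim, I will first compare fluorescence counts on both coatings.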